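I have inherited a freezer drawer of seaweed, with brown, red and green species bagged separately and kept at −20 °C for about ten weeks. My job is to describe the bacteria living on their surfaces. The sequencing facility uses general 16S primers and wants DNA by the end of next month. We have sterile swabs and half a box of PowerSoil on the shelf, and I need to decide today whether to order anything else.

Those primers will amplify chloroplasts too, so my main task is keeping host DNA out. Swabs tear surface cells, and grinding releases both host DNA and PCR inhibitors. Plain buffer detaches little. I need to loosen the biofilm chemically and collect intact bacteria, which is still possible after freezing.

I'll thaw the tissue, discard holdfasts and growth zones, and cut 1.5–5 g into similar pieces. I'll cover them with sterile phosphate-buffered saline containing 1% BFR Peroxyvir, a mix of detergents, enzymes and active-oxygen compounds. Any substitute needs a pilot, since DNA from burst bacteria won't pellet.

The tubes will shake for two hours at 25 °C and 180 rpm. A 15-minute spin at 300 × g will drop the algal debris. I must keep the supernatant, spin it at 10,000 × g for 10 minutes at 4 °C, and extract that pellet.

The PowerSoil shouldn't be my default, because bead-beating kits tend to bring more chloroplast DNA through. I'll order bead-free GeneJET Genomic for general use and QIAamp Fast DNA Stool for any kelp. With so much alginate around, a barely measurable clean extract can sequence better than a concentrated dirty one.

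Before committing the drawer, I'll run triplicate pieces of each species. SYTO9 staining before and after washing will show detachment, if host fluorescence allows. I'll amplify extracts neat, at 1:10 and at 1:100, purifying further if only the dilutions work. Reagent blanks get sequenced too, as low yields magnify contamination.

I'll judge the options on bacterial reads, the share of taxa found in all replicates, and the chloroplast fraction, f. The depth to request is my bacterial target divided by (1 − f). Reds may still lose around two-fifths of their reads.

Support for this approach is narrow, and greens may gain nothing, so I'll include swabs in the pilot. Without a mock community, I can't say which profile is truest.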